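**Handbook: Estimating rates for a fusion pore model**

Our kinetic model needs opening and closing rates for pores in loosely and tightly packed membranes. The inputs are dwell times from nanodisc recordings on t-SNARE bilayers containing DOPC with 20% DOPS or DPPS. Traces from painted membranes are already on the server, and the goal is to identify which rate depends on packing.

1. Record new traces before fitting. DPPS dissolves poorly in decane, so painted membranes may yield rates for the wrong composition. DOPS cannot represent tight packing.
2. Suspend each mixture in water at 30 mM, which avoids dissolving it.
3. Combine 5 µL with 1 µL of t-SNARE liposomes and vacuum-dry over the aperture for 60 minutes, depositing lipid and protein together.
4. Fill the cup and press buffer through, because the deposit blocks the hole.
5. Fill the outer chamber and brush with lipid-free decane so the hydrated lipid forms a bilayer.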